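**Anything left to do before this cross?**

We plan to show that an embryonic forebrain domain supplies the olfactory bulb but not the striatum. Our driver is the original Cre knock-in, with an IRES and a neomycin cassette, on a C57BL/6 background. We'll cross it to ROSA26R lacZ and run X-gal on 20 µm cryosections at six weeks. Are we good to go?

**Best answer**

Stain penetration is the usual worry, but sections that thin take care of it. The weak point is inferring "never came here" from "isn't marked here". Whenever founders are marked inefficiently, whole families of descendants become invisible. A retained neomycin cassette can reduce labeling, so your striatum could look empty despite receiving neurons.

Remove the cassette and confirm that Cre is active before striatal neurons are produced. Do this first, since ROSA26R can label the great majority of striatal projection neurons with a suitable driver.

A remaining blank still won't prove your claim. For reasons unknown, ROSA26R appears to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages. Reports are qualitative and labs differ, so find out whether yours is affected. Cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that leaves progenitors unlabeled, and compare matching striatal levels at six weeks. Cells seen only with Tau would point to a ROSA26R false negative.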